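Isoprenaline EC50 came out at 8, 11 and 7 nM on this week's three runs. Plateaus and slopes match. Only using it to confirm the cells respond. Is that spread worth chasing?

No, that is very good agreement. Your values span about 1.6-fold, or 0.2 log units, and two- to threefold between independent runs is normal for a cell assay. With matching plateaus and slopes, the cells are responding consistently, so carry on.

For future checks:

- Record about 8.5 nM (pEC50 8.07) as your reference, and treat roughly 3 to 25 nM as a working range.
- Look into it if the EC50 drifts steadily or the maximum falls. Try fresh isoprenaline first, since it oxidises readily in dilute solution, then check passage number.
- To save wells, run just vehicle, 10 nM and 1 µM, which will show both a loss of sensitivity and a shrinking response.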